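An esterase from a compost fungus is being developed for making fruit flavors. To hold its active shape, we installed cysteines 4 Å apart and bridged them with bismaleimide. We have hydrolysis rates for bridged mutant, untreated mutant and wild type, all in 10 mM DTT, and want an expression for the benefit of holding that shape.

Let unlocked molecules have activity U and locked molecules activity L. If spontaneous disulfides lock a fraction f equally effectively, untreated activity is fL + (1 − f)U. Apparent activation, L/[fL + (1 − f)U], therefore cannot exceed 1/f.

At this spacing, expect substantial f even in 10 mM DTT. To approach f = 0, titrate all three preparations through 0–150 mM DTT, which spares bismaleimide bridges. Calculate L/U where untreated/bridged activity reaches its low plateau, maintaining that concentration throughout. Allow for needing over 50 mM, a tentative figure based on one helicase.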